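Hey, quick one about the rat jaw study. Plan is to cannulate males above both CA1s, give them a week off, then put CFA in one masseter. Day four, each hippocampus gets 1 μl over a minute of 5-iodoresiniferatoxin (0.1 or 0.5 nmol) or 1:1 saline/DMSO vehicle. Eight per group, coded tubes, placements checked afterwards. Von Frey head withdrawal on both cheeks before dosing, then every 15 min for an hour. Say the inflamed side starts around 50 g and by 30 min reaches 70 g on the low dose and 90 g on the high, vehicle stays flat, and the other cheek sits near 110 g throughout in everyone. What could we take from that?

Let's start with the gap between the cheeks, which is 110 minus 50, or 60 g. The low dose closes about a third of it and the high dose about two thirds, while vehicle closes none.

Could we just be making the rats less responsive? We are putting a drug and 50% DMSO into the hippocampus, so it is a fair question. But the vehicle group gets the same solvent, volume and repeated testing, and stays flat. And if the drug dulled the animals enough to add 40 g on one side, we would expect the other cheek to rise too. It stays at 110 g at both doses. That comparison would fail if 110 g were our testing cutoff, but nothing here suggests that it is, so general unresponsiveness is a poor explanation.

Next, how precisely can we name the site and target? A microlitre will spread somewhat beyond CA1, and checking placements tells us only where the tips were. Our solutions are also 100 to 500 μM before dilution in tissue, well above what this potent TRPV1 antagonist needs. Those points limit claims about an exact subfield or exclusive receptor action, but a prompt, graded response to such small total doses is still most simply explained by local TRPV1 blockade.

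So we can conclude that intrahippocampal 5-iodoresiniferatoxin partially and dose-dependently reverses established mechanical hypersensitivity of the inflamed masseter within 30 minutes, without changing the opposite cheek's threshold. That supports a contribution of hippocampal TRPV1 to maintaining the hypersensitivity on day four in male rats.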